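An attachment that survives preparation may fail once liquid arrives. Hydrogel microneedles, pressed into skin and held by a loose weight, can ride up after drug solution is added. Cut off from the skin's water, they never swell, and the drug is blamed for failing to cross.

Likewise, gene carriers dried in tiny islands should each supply only the cells landing there. An early rinse can mix up the deliveries, possibly by shifting carriers or cells. Both experiments end up testing an arrangement nobody intended.

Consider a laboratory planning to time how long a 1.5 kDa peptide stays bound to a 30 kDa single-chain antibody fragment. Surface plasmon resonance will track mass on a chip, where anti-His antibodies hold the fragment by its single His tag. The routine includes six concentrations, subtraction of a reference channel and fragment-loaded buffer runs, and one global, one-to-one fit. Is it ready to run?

Like the needles and islands, the fragment could leave its post. Losing one in a hundred would wipe out a fifth of the peptide's maximum signal, making binding look too brief. With the larger fragments called Fabs, antigen binding itself can apparently trigger such release, which buffer runs cannot correct. Whether this fragment does likewise needs checking.

The injections can proceed, but the analysis needs a branch. Look for curves that droop during injection or finish below baseline, increasingly with dose, and exclude binding to the reference. If so, fit the rise and fall separately, stopping the rise before it droops and letting the fall settle at any level, even below zero. Should the rates shift with the fitting window, repeat with a firmer anchor, such as biotin.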